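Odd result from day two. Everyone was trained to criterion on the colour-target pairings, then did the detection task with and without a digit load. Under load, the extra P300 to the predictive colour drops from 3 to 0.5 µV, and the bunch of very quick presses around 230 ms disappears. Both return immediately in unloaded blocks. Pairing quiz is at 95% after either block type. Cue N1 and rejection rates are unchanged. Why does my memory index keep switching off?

Your P300 effect probably indexes using the pairing to prepare for the target on that trial, and the digit load takes up the working memory needed for that. The quiz and instant recovery show that the memory is intact. The 230 ms presses were probably prepared responses, which is why they vanish too. Unchanged N1 and rejection rates argue against poorer early processing or data quality.

The P300 doesn't track preparation in every task, so check within each person's unloaded blocks. Compare predictive and nonpredictive colours on target trials matched for RT (within 5, 10 and 15 ms), then the fastest and slowest thirds of predictive trials. An effect that vanishes with matching but reappears between fast and slow trials indicates cue use. One that survives every tolerance suggests sensitivity to the pairing beyond speed. Use confidence intervals, since matched pairs may be scarce.

There are three versions to separate, likeliest first:

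- Load prevents preparation. The CNV at Cz before the target should lose its cue difference too. Try loads of zero, two, four and six digits, expecting a graded decline.
- People choose to prioritise the digits. If so, rewarding fast detections should restore the effect at the same load, perhaps at some cost to recall.
- Retrieval is merely delayed. Look for a later, broader positivity, and try adding about 500 ms between cue and target.

Start with the RT comparisons, CNV and late window, since you already have those data.

Next time, add occasional pairing probes while the digits are being held, because a quiz afterwards cannot show access during load. For now, report the quiz as your memory measure and, if the checks agree, the P300 as a measure of cue use.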